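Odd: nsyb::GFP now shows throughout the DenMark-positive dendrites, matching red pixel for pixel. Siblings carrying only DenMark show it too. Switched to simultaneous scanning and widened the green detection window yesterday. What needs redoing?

Redo the imaging done since yesterday's change. This is almost certainly DenMark's mCherry signal bleeding into the green channel, since the siblings have no GFP. Simultaneous scanning excites mCherry while green is being collected, and the wider window now admits its emission. Your crosses and earlier images should be fine.

1. Return to sequential scanning, with the 561 nm laser off during green collection. Switching between lines keeps the channels well registered.
2. Narrow the green window to about 500 to 540 nm. Reloading the settings from an older image file is the quickest way to restore everything.
3. Image a DenMark-only sibling at your experimental laser power and gain. The green dendritic pattern should disappear. If it persists, check that the red excitation really is off in the green track.
4. Check a GFP-only sample for signal in red, if you have one.
5. Reimage the affected preparations. The same slides will do if they're fixed and haven't bleached.

Repeat any puncta counts, green intensity measurements or colocalization from the affected stacks. If a sample is irreplaceable, you can estimate the bleed-through fraction from DenMark-only images taken at yesterday's settings and subtract it, provided neither channel is saturated.

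Some discrete nsyb::GFP puncta may remain in the dendrites afterward. If they're absent from the siblings, they could be real release sites, which a Brp marker would help confirm.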